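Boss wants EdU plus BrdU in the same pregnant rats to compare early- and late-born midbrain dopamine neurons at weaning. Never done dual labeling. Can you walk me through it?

Give EdU for the early cohort and BrdU for the late one, then detect both alongside tyrosine hydroxylase (TH). The crucial choice is the BrdU antibody, because many also recognize EdU. Use clone MoBU-1, which doesn't.

1. Set up timed matings, counting the sperm-positive morning as E0. I'd start with E12 and E14, since nigral neurons tend to be born earlier than those in the ventral tegmental area. Check your supplier's dating convention, as a day's difference matters here.
2. Inject EdU at 25 mg/kg intraperitoneally on E12 and BrdU at 50 mg/kg on E14, at the same time of day. Make them fresh in warm sterile saline, at 5 and 10 mg/mL respectively, so each dose is 5 mL/kg.
3. Use at least four litters, treating litter as the unit. Add an EdU-only dam, a BrdU-only dam and a saline dam. If you can, reverse the order in further litters, since the labels differ in sensitivity and toxicity.
4. Perfuse at P21 with 4% paraformaldehyde, postfix overnight, cryoprotect, and cut 40 µm serial sections through the midbrain.
5. Permeabilize in 0.5% Triton, treat with 2 M HCl for 30 minutes at 37°C, neutralize in 0.1 M borate at pH 8.5 for 10 minutes, and wash thoroughly.
6. Run the EdU click reaction for 30 minutes, wash, block, and incubate overnight at 4°C with MoBU-1 and rabbit anti-TH. Use an anti-mouse secondary adsorbed against rat IgG to keep background down.
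7. Count strongly labeled TH neurons in confocal stacks, scoring the nigra and ventral tegmental area separately. Double-labeled cells were still dividing at the second pulse, so they belong with the late cohort.

Stain the single-label controls first: EdU-only tissue should be blank in the BrdU channel. If acid weakens TH, stain for it first and refix for 15 minutes before the HCl. If cross-reactivity persists, give one label per dam and compare between litters.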